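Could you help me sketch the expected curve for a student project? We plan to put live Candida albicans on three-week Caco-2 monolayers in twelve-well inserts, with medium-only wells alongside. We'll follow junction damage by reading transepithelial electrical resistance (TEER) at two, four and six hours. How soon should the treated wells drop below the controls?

Your groups differ in carrying a load of foreign material, as well as in what that material does. A load can move a measurement whatever its identity. For instance, the membrane-binding protein α-synuclein forms spots in cells with disturbed lipid synthesis, which looks distinctive until an ordinary fluorescent protein with a membrane anchor does it too.

Your load is the yeast, and its effect happens to oppose the one you want. Expect TEER to climb for roughly six hours. Harmless species raise it too, possibly because settling cells add resistance. Meanwhile, C. albicans can be depleting junction proteins by four hours, so you could call a failing barrier healthy.

That early climb is evidence of neither tighter nor undamaged junctions. Keep TEER for the check before inoculation and for filtered supernatants. With yeast present, add 1 mg/mL Lucifer Yellow apically and read basal fluorescence at zero and hourly for at least seven hours, since dye accumulates slowly. A gain reliably exceeding the controls' means leakage, which implicates junctions if a parallel cell-death assay shows intact cells.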